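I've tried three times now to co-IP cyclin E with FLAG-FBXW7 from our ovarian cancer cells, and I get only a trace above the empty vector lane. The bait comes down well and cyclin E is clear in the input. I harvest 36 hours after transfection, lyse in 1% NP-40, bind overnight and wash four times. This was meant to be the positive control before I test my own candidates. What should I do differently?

Most likely your FBXW7 is working, and destroying the cyclin E it binds. Add 1 µM MLN4924 for 4 to 6 hours before harvest to block cullin activity while preserving binding. MG132 at 10 µM is a reasonable substitute.

I'd fix two other likely losses in the same run:

- The degron may be losing its phosphates. FBXW7 recognizes cyclin E phosphorylated at Thr380 and Ser384, so a strong total input can mislead. Include 10 mM NaF and 20 mM beta-glycerophosphate or a phosphatase inhibitor cocktail throughout.
- The complex may be dissociating. Use fresh lysate in 0.3 to 0.5% NP-40 with 150 mM NaCl, bind for 2 hours at 4°C and wash three times quickly.

Compare empty vector, wild type and the binding-defective R465C mutant, each with and without MLN4924. A drug-dependent gain with wild type alone points to turnover and confirms specificity. Cyclin E runs near IgG heavy chain, so elute with FLAG peptide.

If it stays weak, check that you have the nucleoplasmic alpha isoform, and coexpress cyclin E and CDK2 to increase the phosphorylated pool. Your fallback is an F-box deletion that retains the dimerization and WD40 domains. It binds substrates without degrading them, making it a good trap for your candidates too.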